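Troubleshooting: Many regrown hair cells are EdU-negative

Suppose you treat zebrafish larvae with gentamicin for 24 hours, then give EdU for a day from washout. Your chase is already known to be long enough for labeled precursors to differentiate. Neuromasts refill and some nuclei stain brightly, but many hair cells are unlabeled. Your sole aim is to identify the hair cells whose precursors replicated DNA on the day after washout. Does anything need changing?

Keep your schedule and score the labeled cells as usual. Starting EdU after day-long gentamicin is a problem when you want the overall regenerative increase in labeled hair cells, some or all of which it can miss. You are asking only about DNA replication on the day after washout. Your pulse covers that day and your chase is sufficient, so the unlabeled cells are no sign of a fault. Count cells positive for both EdU and the hair cell marker, average per neuromast for each larva, and report them as progeny of precursors labeled after washout.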